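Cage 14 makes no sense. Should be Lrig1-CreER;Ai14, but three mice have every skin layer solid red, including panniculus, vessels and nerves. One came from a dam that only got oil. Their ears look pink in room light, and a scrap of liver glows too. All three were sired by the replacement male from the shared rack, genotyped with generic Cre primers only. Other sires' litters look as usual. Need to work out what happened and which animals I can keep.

My best bet is that the replacement male carries a constitutive or germline-active Cre, which generic primers can't distinguish from Lrig1-CreER. Pink ears and red liver without tamoxifen mean the Ai14 stop cassette was lost in the germline or very early embryo. Ordinary CreER leak or stray tamoxifen would give patchy labelling. The other possibility is that he has the right driver but passes on an already recombined Ai14 allele.

I'll take him out of breeding, hold his litters and check his ears under the fluorescence scope. Then I'll test him, the dams and the three red mice with Lrig1 allele-specific primers, a Cre-ERT2 junction assay, generic Cre and a PCR that distinguishes intact from deleted stop cassettes. Routine Ai14 genotyping won't show the deletion. A known good mouse and a wild type go alongside.

If he has Cre but no ERT2, he's the wrong line. A red pup without Cre points to recombination in a parent's germline. If he does have Lrig1-CreER, he could still carry a second Cre, so I'll check his records and test for the other drivers on that rack. Normal ears won't clear him, since deletion could be confined to sperm.

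The three red mice are out for both tracing and breeding, because the deleted allele is inherited and glows without Cre. Their normal-looking siblings could still carry the wrong driver, so I'll keep only those with confirmed Lrig1-CreER, no other Cre, an intact stop and the usual background in an uninduced biopsy. If his identity stays unclear, it's safer to drop all his descendants and restart with a verified male.

The other sires' litters can stay, as can the dams if they test correctly. I also need to flag any data from his offspring, warn whoever runs the shared rack, and require allele-specific genotyping and an ear check for every new breeder.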